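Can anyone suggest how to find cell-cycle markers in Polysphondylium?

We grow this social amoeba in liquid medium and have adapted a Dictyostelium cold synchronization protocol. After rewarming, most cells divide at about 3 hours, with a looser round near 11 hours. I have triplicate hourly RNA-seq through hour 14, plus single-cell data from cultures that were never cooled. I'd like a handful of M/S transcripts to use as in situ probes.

Best answer: Look first at the few hours leading up to your 11-hour division. In cold-shocked Dictyostelium, the earliest division is the best synchronized, yet few normal M/S markers rise ahead of it, and growth genes are peaking as it ends. Probes chosen from that wave could light up G2 cells. The useful comparison there is 5–7 hours against 3 hours, since the transcripts precede a second division near 8 hours.

That schedule is thinly supported and may not transfer to your species, so derive your own:

1. Convert each well-detected gene to percentages of its summed normalized expression. Keep those whose maximum exceeds the median by more than 1.5 median absolute deviations, and group them by peak hour.
2. Cluster your uncooled cells and find markers (AUC above 0.8) for the cytokinesis and translation clusters.
3. Run hypergeometric overlaps against each hour, using genes measured in both datasets as background. These set your M/S and growth windows. Mitotic annotations alone can mislead.
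4. Choose probes from genes peaking in the M/S window, significantly above the growth window, and falling after division.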